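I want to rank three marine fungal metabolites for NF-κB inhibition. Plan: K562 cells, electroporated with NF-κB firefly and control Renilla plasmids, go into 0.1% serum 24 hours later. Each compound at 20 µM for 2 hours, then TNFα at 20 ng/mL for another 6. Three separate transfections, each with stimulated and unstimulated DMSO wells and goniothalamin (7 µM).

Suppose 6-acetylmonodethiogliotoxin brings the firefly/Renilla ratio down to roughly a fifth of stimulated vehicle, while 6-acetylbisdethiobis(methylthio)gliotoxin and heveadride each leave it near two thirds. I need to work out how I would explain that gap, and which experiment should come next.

Let's imagine that our ranking proves wrong even though DMSO and goniothalamin behaved perfectly. The weakest step is dividing by Renilla. Much of that enzyme accumulated before dosing, whereas the induced firefly must be made afterwards. A compound that blocks general expression or injures cells can therefore lower the ratio while Renilla looks tolerable. That is credible for a gliotoxin relative at 20 µM in 0.1% serum, with little protein to bind it. To explain the whole gap, though, it would have to cut new expression by roughly 70% relative to the other compounds. Injury that severe should usually show in viability or raw Renilla, although a clean translation block might not.

We could also be inhibiting firefly luciferase directly. Washing and dilution into lysis buffer make that less likely, and spiking the compounds into stimulated lysate would check it cheaply.

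Now let's draw the structures. The monodethio compound retains a single sulfur bridging the diketopiperazine, while the bis(methylthio) compound has two capped sulfurs and no bridge. The strained bridge plausibly allows reaction with protein cysteines, which NF-κB signalling depends on. We shouldn't borrow gliotoxin's disulfide redox cycling as the explanation, because this bridge is a monosulfide. Heveadride is an unrelated scaffold, so it tells us nothing about the sulfur.

Our likeliest reading is that 6-acetylmonodethiogliotoxin really is the strongest inhibitor at this dose, with the other two weak and tied, and that the bridge accounts for the difference between the analogues. Next we should run a dose series, roughly 0.3 to 30 µM, with eight-hour viability and an unrelated inducible firefly reporter in parallel. If NF-κB output falls at doses that spare both, we can locate the block by following IκBα degradation, p65 nuclear entry and DNA binding. If everything falls together, the gap reflects general toxicity or suppressed expression.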